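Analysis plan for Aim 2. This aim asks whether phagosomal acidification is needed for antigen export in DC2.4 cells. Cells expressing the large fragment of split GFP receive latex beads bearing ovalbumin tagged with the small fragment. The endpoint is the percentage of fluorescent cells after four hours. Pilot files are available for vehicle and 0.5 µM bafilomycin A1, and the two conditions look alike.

The pilot uses a single inhibitor and contains no measurement of phagosomal pH. Bafilomycin at this dose can leave enough acidification to permit export, so equal endpoints cannot establish pH independence. Support for this concern is limited and reports conflict. We will therefore test it in DC2.4 cells, giving priority to steps 1 to 3.

1. We will track acidification across all four hours with matched, ovalbumin-coated pHrodo beads. External beads will be excluded by antibody staining on ice, and live, chilled cells will be acquired immediately. Untreated cells will be included because a line may acidify even though primary cDC1s stay near neutral.

2. At each time, we will calculate the residual response as (drug signal − starting signal)/(vehicle signal − starting signal). A signal far below vehicle can still be above its own baseline. We will report pH values only after calibration with ionophores in known buffers.

3. Export will be measured in parallel under vehicle, bafilomycin and ammonium chloride. The base will be present continuously at the lowest concentration that flattens the pHrodo curve. We will confirm that it does not impair the GFP readout.

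4. We will titrate tagged cargo, holding total protein constant with untagged ovalbumin, and compare cells containing one bead. This defines the detectable reduction, since halving delivery may shift the positive fraction by only a few points.

5. Export that persists under both agents with verified neutralisation will mean that acidification is dispensable within assay sensitivity. Loss under both will support a requirement. Export that survives partial neutralisation by bafilomycin but fails under the base will mean that strong acidification is unnecessary and mild acidity may matter. That pattern will neither set a threshold nor prove dependence, because the base also causes swelling and alters trafficking.

Until then, the pilot will be reported as suggesting that strong acidification is not required, with a need for mildly acidic pH left open.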